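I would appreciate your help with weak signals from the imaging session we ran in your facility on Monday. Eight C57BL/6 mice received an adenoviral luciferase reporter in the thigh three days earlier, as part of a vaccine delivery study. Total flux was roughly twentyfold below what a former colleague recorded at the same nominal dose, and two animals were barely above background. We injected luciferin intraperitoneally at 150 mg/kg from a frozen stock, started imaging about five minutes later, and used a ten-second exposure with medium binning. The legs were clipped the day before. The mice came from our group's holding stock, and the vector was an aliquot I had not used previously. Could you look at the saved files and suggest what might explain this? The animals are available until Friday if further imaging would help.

My first suspicion is luciferin delivery and timing, although I can't open the saved files here. Five minutes is often before the intramuscular peak, and your two lowest animals may have had misplaced intraperitoneal injections. Timing alone is unlikely to explain twentyfold, so the luciferin stock and vector aliquot also need checking.

Please rebook as soon as possible, leaving time for a repeat before Friday. Use fresh luciferin at 150 mg/kg and image every two to three minutes for 30 minutes on auto-exposure, with the emission filter open and the injected thigh facing the camera.

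- If the signal recovers, substrate or timing was responsible. Use the plateau time in future, and consider subcutaneous luciferin for consistency.
- If only those two remain low, suspect their vector injections.
- If all remain low, compare your aliquot with a proven one on cultured cells, and replace it if weak. Also check that these stock mice have never received adenovirus.

Look for dark skin in Monday's photographs, since pigment absorbs considerable light even after clipping, and ask whether your colleague used albino mice or a different imaging day. Compare both datasets in photons per second with matching regions. That corrects for exposure and binning, so ten seconds would add noise but not explain the drop.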